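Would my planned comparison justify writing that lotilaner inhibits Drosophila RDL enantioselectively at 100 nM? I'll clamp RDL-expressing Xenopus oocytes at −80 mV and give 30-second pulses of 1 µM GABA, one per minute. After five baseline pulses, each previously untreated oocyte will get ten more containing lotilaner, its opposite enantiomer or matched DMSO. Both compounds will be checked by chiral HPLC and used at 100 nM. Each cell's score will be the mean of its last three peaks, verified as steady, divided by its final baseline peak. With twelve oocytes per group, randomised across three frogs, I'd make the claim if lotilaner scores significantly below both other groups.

Each score records the fraction of an oocyte's GABA-evoked peak current that remains after ten pulses with a test solution. The intended meaning is that lotilaner inhibits RDL more than its mirror image does at the same concentration. For that to follow, the current must come from RDL, its decline must be due to the compound, and the difference between compounds must be due to their handedness.

Oocytes have negligible native responses to GABA, so the first step is secure. Repeated 30-second pulses could cause desensitisation, rundown or a shift in the chloride gradient, but the DMSO group undergoes the same schedule and reveals that drift. Dividing by each cell's own baseline handles differences in expression, and randomising across three frogs keeps batch from tracking treatment. The GABA concentration may affect how much block appears, but it is common to all groups and cannot by itself make one enantiomer look different from the other. Slow onset could make an early reading misleading, which is answered by scoring the last three peaks and verifying that they are steady. Poor washout cannot carry one treatment into another within a cell, because each oocyte is treated only once.

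Chiral HPLC addresses the composition of the two samples. Enantiomers also share their solubility and their tendency to stick to ordinary tubing, so such losses should not favour either. The remaining step is statistical, and you compare the compounds directly, which is what selectivity requires. Scoring below DMSO establishes inhibition, and scoring below the opposite enantiomer establishes that it depends on configuration. The other enantiomer need not be inactive. A single concentration would not give a potency ratio, but your sentence is confined to 100 nM and does not claim one.

Every step from the recorded current to that wording is supported, so run the comparison as planned. If lotilaner scores significantly below both groups, you are justified in writing that it inhibits Drosophila RDL enantioselectively at 100 nM.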